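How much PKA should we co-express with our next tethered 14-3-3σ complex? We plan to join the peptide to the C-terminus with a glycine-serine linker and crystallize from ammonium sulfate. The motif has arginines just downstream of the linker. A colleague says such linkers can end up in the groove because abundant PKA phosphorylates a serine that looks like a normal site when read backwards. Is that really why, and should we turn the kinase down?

Best answer: That explanation is possible, but it has not been shown. Reversed linker binding rests on a single low-resolution structure, whose apparent phosphate could instead be sulfate beside an unmodified linker held by crystal packing. Other peptides bind normally with the same linker and PKA, and downstream arginines alone don't predict trouble.

I wouldn't lower the kinase on that basis. Since you haven't cloned yet, replace linker serines with glycine or alanine as a cheap, untested precaution. Preserve the spacing and the native threonine after the conserved C-terminal tryptophan.

Tracing works under either explanation. In a map calculated without peptide, count from that tryptophan to each pocket, including symmetry mates. Where density is weak, refine each candidate identically in both directions and compare omit maps. Keep the construct if the intended residue binds forwards.

Otherwise, locate the phosphates by mass spectrometry. If the intended site lacks phosphate, improve its phosphorylation first. If a retained linker serine carries phosphate, try replacing it. If the linker has none, retrace and try sulfate-free crystallization.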